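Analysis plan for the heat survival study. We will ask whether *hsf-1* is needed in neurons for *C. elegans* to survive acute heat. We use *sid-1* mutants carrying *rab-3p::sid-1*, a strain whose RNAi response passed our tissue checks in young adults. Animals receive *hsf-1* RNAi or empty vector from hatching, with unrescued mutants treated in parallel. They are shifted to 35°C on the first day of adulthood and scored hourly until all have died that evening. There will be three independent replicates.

The usual analysis credits the effect to the promoter's nominal tissue, which can mislead in aging experiments. From about adult day 5, *rab-3* transgenes can also express in the intestine, so a lifespan change could come from neurons, gut or both. Our assay ends on day 1, before that onset and at an age when our strain has been checked. We will therefore proceed as usual, comparing RNAi with vector by a log-rank test stratified by replicate. Reduced survival in the rescued strain, with no change in unrescued mutants, will be interpreted as a neuronal requirement.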